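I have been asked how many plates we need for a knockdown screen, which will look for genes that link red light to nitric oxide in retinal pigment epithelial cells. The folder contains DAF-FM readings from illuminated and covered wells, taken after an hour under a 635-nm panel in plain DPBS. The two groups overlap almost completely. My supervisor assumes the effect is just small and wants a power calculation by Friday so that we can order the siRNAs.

First I need a pilot with pyruvate in the exposure buffer. Plain DPBS supplies no fuel, and without fuel these cells may have no light response to detect. A power calculation on these readings could buy us hundreds of useless plates.

I should expect a rise of about 15% with pyruvate, nothing without substrate, and a fall of about a fifth with succinate, so I cannot add just any fuel. Glucose and arginine are untested substitutes. Those expectations rest on one line, wavelength and probe, so our own pilot gets the final say.

I'll put three buffers on one plate: DPBS with 8 mM sodium pyruvate, plain DPBS, and DPBS with any other fuel proposed for the screen. Each gets 5 µM DAF-FM diacetate and its own foil-covered shams. Exposure will be at 37°C and 0.8 mW/cm² for 60 minutes, giving 2.88 J/cm².

For every buffer and time, I'll calculate 100 × (exposed − sham)/sham. Raw fluorescence goes alongside, since a dim sham inflates percentages.

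I'll read immediately and repeatedly for several hours. With pyruvate, the gap may dip within 15 minutes and rebound near 90. An NO synthase inhibitor should remove only the rebound, so timing could affect which genes we find. Because the dye accumulates signal, production rates must come from slopes.

An NO scavenger and illuminated dye without cells will check specificity. Once the buffer is settled, I'll try several doses, expecting a plateau near 3 J/cm². I'll vary duration only, because lower irradiance gives more signal per joule. Any dim plate with a flat or negative response gets repeated with pyruvate before I adjust the lamp.

Then I can calculate plate numbers from the effect and variance in the buffer we will actually use. Any hits will need separate confirmation in complete medium.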